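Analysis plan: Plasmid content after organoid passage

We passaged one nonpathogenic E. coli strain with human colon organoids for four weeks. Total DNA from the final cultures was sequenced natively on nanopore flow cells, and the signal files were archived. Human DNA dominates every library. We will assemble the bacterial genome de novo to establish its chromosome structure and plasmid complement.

Native E. coli DNA bears Dam 6-methyladenine, which human DNA lacks and which is callable without a bacterial reference. Host subtraction alone leaves human repeats that can create artificial plasmids and entangle contigs. We will therefore basecall with a 6mA model and assemble only non-host reads methylated at half or more of at least three confidently called Dam sites. Probabilities above 0.8 will indicate methylation, and those below 0.2 its absence. Because these thresholds are unvalidated, we will tune them against human-aligned reads and compare the result with an assembly of all non-host reads.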